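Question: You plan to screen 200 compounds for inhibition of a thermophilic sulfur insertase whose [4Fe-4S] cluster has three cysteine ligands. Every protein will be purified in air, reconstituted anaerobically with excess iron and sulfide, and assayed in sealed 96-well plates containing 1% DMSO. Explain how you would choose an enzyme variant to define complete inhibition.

Model answer: The bottom of the scale will be set by something disabled, and disabled things often keep working enough to raise a baseline. Lamps switched off at the wall can still interfere with magnetic resonance scans, probably because their electronics stay powered until the breaker is opened. Here, replacing one cysteine is merely the wall switch. Subtracting that variant's signal would shrink the assay window and exaggerate percentage inhibition.

Single variants of this enzyme are unsuitable, since reconstitution probably refills their sites, giving almost wild-type absorbance and about two-thirds activity. I would prepare singles, doubles and the triple, taking spectra before and after reconstitution to expose hidden defects. After confirming progressive loss of activity, I would adopt the triple, provided that it is folded and reads close to enzyme-free wells.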